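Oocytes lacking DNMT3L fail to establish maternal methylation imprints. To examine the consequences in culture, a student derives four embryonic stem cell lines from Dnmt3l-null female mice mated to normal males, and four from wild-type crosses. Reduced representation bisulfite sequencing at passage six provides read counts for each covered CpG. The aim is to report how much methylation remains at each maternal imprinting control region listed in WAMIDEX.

Treat the listed coordinates as approximate. A deeply sequenced patch can sit between two entries or just past an edge, and a simple intersection may then lose almost the whole signal. Before scoring a locus or declaring it uncovered, display every covered CpG, including gaps and 1–2 kb flanks. Join or lengthen intervals wherever neighbouring CpGs remain roughly half methylated in controls and nearly unmethylated across mutants. End at the last such site. Hold these limits constant across lines, and report mean methylation and CpG counts under both definitions.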